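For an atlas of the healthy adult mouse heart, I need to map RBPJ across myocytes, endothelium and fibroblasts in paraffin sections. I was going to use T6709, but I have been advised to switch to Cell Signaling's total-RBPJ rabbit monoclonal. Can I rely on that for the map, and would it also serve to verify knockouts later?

For showing presence, yes. A total-RBPJ antibody readily stains both myocytes and non-myocytes in resting heart. T6709 leaves that tissue virtually unstained, so your atlas could mark RBPJ-containing populations as negative. Its signal becomes strong after infarction or pressure overload, while total-RBPJ staining shows little change.

I think D10A4, also sold as anti-RBPSUH, is the right clone to order. Retrieve with heat at pH 9, block using 5% BSA, and leave it on overnight at 4 °C, diluted 1:300 or 1:2,000. Add your cell-type markers. The contrast between the antibodies does not come out alike in every lab, so run both on adjacent healthy sections, with a no-primary control and knockout tissue if you have some.

For verifying deletion, it is a sensible starting choice that still has to prove itself. Require clear staining of the relevant undeleted nuclei and disappearance of the signal in established knockout cells.

Order the rabbit antibody and build the atlas with it unless your pilot shows that T6709 stains those populations clearly and specifically too.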